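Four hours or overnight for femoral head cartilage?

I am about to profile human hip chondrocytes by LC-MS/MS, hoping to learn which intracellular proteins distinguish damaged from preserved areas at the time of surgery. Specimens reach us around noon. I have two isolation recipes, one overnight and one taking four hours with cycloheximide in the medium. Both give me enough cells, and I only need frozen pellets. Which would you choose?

Best answer: Choose overnight, but fix the cartilage first. Both of your recipes leave the cells alive while their surroundings dissolve. The long one gives them time to build a large stress response. The short one blocks synthesis while signaling and breakdown continue, so rapidly replaced proteins dwindle.

As soon as you dissect, place about 1.5 g of fragments from each area in 0.1% paraformaldehyde for 2 hours at 4°C. Histology strength, 4%, may impede the later steps. Rinse with PBS, then digest at 37°C with 0.1% pronase for an hour and 0.1% type I collagenase overnight, agitating. Strain, wash well and freeze. The cells still come out, and SDS lysis, S-Trap digestion and data-independent acquisition can quantify about 7,000 proteins.

Preferring this to your short recipe rests on mechanism, as direct evidence is lacking, and the outcome remains an approximation of the hip. You can check it by splitting a few specimens and fixing either before digestion or after each recipe. Fixing first should preserve BNIP3 and CDKN1C and give much lower HMOX1 than live overnight digestion.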